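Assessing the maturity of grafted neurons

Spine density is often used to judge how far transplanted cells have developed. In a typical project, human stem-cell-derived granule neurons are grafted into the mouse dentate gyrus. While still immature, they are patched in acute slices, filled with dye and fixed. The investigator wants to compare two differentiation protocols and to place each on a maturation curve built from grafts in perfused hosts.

Reading filled cells against that curve could understate their maturity. Young adult-born mouse granule cells handled this way can lack nearly half their expected spines despite excellent labeling, so the increases familiar from CA1 slices cannot be assumed.

Whether grafts behave likewise is unknown. For each protocol, prepare age-matched grafts both ways and calculate mean filled density divided by mean perfused density. Use the perfused values for staging. Compare protocols as a fold difference within one preparation. If their two quotients agree, the change is proportional and that fold difference carries across.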